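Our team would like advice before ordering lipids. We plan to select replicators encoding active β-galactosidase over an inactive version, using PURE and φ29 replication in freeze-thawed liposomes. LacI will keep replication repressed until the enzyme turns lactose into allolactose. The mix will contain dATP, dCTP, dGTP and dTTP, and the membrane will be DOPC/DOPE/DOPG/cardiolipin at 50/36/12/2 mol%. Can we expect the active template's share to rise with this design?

Yes, you can expect modest enrichment. I would change that membrane if replication depended on guanylate kinase working on dGMP. In that selection, producers also feed replication in inactive neighbors, and freshly made membranes with 30 mol% cholesterol partly correct the problem.

Your mix supplies all four dNTPs, and selection acts through allolactose relieving LacI repression. The cholesterol-free membrane supports enrichment of the active template in that scheme, so it is a reasonable choice. Order the four lipids you listed, run the selection as designed, and measure each template's share before and after by qPCR.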